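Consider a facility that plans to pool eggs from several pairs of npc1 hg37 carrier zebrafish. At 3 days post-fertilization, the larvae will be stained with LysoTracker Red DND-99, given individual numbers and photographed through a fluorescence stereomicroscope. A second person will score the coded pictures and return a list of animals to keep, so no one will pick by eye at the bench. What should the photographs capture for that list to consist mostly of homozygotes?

Start from the cross, which gives one mutant for every three siblings. If a fraction m of mutants and a fraction s of siblings are scored as bright, the mutant share of the list is m / (m + 3s).

Immediately after staining, mutants are only slightly brighter. A cutoff that admits most of them also admits many siblings, and as s approaches m, the share falls toward one quarter. A nearly pure list requires s to be very small relative to m.

Each photograph records the dye loaded minus the dye since lost, so its timing matters. After 2 hours without dye, sibling olfactory placodes have dimmed while mutant placodes remain strongly stained. This makes s small relative to m, and nearly all selected larvae are mutants. The argument holds whether mutants load more dye or release it more slowly.

The facility should therefore stain at 1:1000 in egg water for 1 hour in the dark, rinse three times, wait 2 hours in dye-free egg water, photograph the heads, and list the larvae with bright placodes.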